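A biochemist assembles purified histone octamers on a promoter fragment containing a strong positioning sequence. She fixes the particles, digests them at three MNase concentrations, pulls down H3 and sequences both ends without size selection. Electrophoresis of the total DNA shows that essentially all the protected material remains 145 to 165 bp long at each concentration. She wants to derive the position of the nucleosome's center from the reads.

The protected DNA stays full length throughout the series, and that determines the calculation. When a particle is fragile, even light MNase cuts inside it, and detection requires separately normalized fragments under 140 bp. These particles resist such cutting, so the usual window captures them.

MNase therefore trims inward until it reaches the octamer's edges. If the center is c, the ends lie near c − 73 and c + 73, and leftover linker roughly averages out. It follows that c ≈ (start + end)/2. She should plot these midpoints for 140–200 bp fragments and take the peak.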